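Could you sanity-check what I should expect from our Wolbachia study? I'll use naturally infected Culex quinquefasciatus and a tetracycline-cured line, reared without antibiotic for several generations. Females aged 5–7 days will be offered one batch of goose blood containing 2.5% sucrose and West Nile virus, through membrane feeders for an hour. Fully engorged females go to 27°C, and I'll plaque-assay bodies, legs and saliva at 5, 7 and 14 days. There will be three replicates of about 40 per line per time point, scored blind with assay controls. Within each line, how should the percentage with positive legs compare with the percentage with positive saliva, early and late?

The comparison follows from the route the virus takes. It infects the midgut, escapes into the haemolymph, and then must infect the salivary glands and enter saliva. Positive legs mark dissemination, so saliva-positive females should be essentially a subset of leg-positive ones.

One possible concern is that virus loses infectivity in the warm feeder, giving late feeders a smaller dose. Over an hour in protein-rich blood, the loss is likely to be small, roughly twofold or less, against doses that matter on a log scale. Even a larger loss would mainly reduce the number infected. It could not reverse the order of tissues sampled from the same females.

Saliva collection is also imperfect, because volumes are tiny and some females barely salivate. This can appreciably underestimate transmission potential, but it widens the expected gap without changing its direction.

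Within each line, the percentage with positive legs should therefore equal or exceed the percentage with positive saliva at every time point, with bodies highest of all. At day 5, legs should be positive in a minority and saliva in few or none, so both could be near zero. By day 7, dissemination should be increasing, with saliva still lagging. By day 14, both should be higher, and a larger share of leg-positive females should have positive saliva, although the gap in percentage points need not shrink. Wolbachia may lower or delay both measures in the infected line, but the ordering should hold in both.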